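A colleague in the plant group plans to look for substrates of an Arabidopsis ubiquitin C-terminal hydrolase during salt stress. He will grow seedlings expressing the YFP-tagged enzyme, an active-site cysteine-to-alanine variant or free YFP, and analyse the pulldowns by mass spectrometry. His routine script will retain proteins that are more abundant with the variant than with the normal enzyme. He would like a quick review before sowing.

The three lines are the right ones, but the script needs changing. It assumes that inactivating the enzyme preserves substrate binding, and that is not always true. Human UCHL3 overexpressed in U2OS cells pulls down its in vitro substrate Ku80, while the C95A variant does not. That evidence covers one substitution in one enzyme and cell line, so it establishes a possibility to allow for in seedlings without predicting what this hydrolase will do.

Allowing for it costs no extra samples. He should test the normal enzyme against free YFP, then do the same for the variant. Twofold enrichment at a 5% false discovery rate is a reasonable opening threshold, and passing either test should qualify a protein.

All of these proteins will still only be binders. To assess catalysis, he should purify each favoured candidate in its ubiquitylated form, split it between active enzyme and a control, and blot for loss of ubiquitin.

I recommend sowing as planned, removing the variant-over-normal requirement and retaining the normal enzyme's partners.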